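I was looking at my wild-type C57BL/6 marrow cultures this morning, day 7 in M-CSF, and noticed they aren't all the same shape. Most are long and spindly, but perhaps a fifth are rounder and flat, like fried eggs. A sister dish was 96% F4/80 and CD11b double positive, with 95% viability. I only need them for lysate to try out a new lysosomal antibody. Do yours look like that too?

That mixture is normal for day 7 marrow macrophages in M-CSF. Spindly cells and flat, fried egg cells routinely share a dish, and their shape shifts with local density, attachment and movement. With 96% double positive and 95% viability in the sister dish, go ahead and harvest.

Rinse twice with cold PBS and scrape directly into cold RIPA with protease inhibitors, since macrophages are rich in proteases. About 20 micrograms per lane is a reasonable start for a blot. If your target is heavily glycosylated, as LAMP1 and LAMP2 are, expect a broad band well above its predicted size.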